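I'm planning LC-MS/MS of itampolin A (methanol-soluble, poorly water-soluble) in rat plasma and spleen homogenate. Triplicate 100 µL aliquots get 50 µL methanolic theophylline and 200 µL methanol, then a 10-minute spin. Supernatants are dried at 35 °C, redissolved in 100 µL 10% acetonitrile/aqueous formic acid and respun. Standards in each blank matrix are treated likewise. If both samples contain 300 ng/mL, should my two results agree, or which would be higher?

I start from what this kind of preparation was built for: reasonably soluble small drugs in plasma. It relies on methanol releasing the drug from protein, and on the dried extract dissolving again in a weak solvent. Itampolin A is poorly water-soluble and spleen is rich in membranes, so both assumptions deserve a look.

Could the drug go down with the pellet? I have 250 µL of methanol to 100 µL of sample, about 70%, which should denature the proteins and keep a methanol-soluble compound largely in solution. Some will stay in the wet pellet, perhaps more with spleen, but the spleen standards will lose a similar share.

Redissolving in 10% acetonitrile gives me more pause. Still, each aliquot contains only 30 ng, so I need at most 0.3 µg/mL in solution, which many poorly soluble compounds manage. Some drug could cling to the tube or to lipid residue removed in the second spin, and theophylline would not track that. But even if recovery were, say, 70% from plasma and 35% from spleen, each calibration slope would carry the same factor and both samples would read 300. To bias the result, the loss would have to differ between a sample and its own standards, or leave too little signal to measure. Neither is likely at this concentration with identical processing, and a solubility ceiling would show up as a flattening curve. Ion suppression is compensated in much the same way.

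I expect the two results to agree at about 300 ng/mL, within ordinary assay error of roughly 15%, with neither systematically higher. Raw peak areas may well differ, probably being lower for spleen, so I would read each sample against its own matrix curve. The spleen result is per millilitre of homogenate and needs the dilution factor only when converting to ng/g of tissue.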